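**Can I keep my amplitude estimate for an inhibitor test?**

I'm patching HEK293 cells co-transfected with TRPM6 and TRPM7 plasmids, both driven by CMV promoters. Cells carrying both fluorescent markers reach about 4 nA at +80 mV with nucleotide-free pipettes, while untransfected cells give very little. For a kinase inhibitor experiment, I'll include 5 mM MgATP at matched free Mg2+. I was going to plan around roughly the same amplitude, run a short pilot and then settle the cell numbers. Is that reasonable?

**Best answer**

Yes, that is a reasonable plan for your preparation.

Carrying over a nucleotide-free amplitude goes wrong with endogenous TRPM6/TRPM7 currents. In mouse trophoblast stem cells, TRPM6 only shifts the MgATP IC50 from about 1.5 to 3.2 mM, so 5 mM leaves around 30% of the current. You are expressing both subunits from strong promoters, however, and they supply nearly all your signal. Overexpressed heteromers are reported to be insensitive to MgATP, and the native curve should not be applied to them. Keep 4 nA as your working estimate and proceed as follows.

1. Make up the 5 mM solution as intended. Calculate free Mg2+ with all the chelators included, and match it to your earlier recipe, because free Mg2+ inhibits these channels separately.

2. Keep the plasmid ratio and the time after transfection constant, and continue choosing cells with both markers. That helps keep the channel population comparable between days.

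3. Run your short pilot, alternating the two internals within a transfection. You expect similar plateaus. The reason overexpressed and native channels differ is unresolved, and this routine comparison will confirm how your own system behaves.

4. Read outward current at +80 mV after it has levelled off, typically several minutes after break-in. Inward current will be very small with divalent cations in the bath. At these amplitudes, compensate series resistance, since 4 nA across an uncompensated 5 megohms produces a 20 mV error.

5. Confirm outward rectification and suppression by high internal Mg2+, and keep a few untransfected cells as a background control.

6. Set cell numbers from the mean and variance in the solution you will actually use. Then interleave inhibitor and vehicle recordings across several transfections, with a positive control showing that the inhibitor acts on its pathway.

You have no reason to scale down your expected current or reduce the MgATP in advance.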